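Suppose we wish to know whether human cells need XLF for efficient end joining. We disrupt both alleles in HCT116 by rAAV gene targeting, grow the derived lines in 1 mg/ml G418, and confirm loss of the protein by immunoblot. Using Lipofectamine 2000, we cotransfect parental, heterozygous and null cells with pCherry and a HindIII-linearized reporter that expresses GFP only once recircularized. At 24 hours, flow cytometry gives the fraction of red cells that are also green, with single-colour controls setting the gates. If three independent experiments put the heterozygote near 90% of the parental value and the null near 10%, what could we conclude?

Let's start with what makes a cell count. Red tells us that it received DNA and can express it, and green tells us that it also closed at least one reporter molecule. Because we score green only among red cells, differences in the number of cells transfected largely cancel. A null line might still take up fewer copies per cell, but explaining a tenfold drop would require a large difference in delivery. We would see that as much dimmer red fluorescence, so we can check it in the data we already have.

Next we should consider the G418, since the derived lines see it and the parent does not. It acts on translation and could depress reporter expression. However, these cells are resistant, and a general effect should dim both colours. More tellingly, the heterozygote has been through gene targeting and the same drug, yet retains about 90% of parental activity. That leaves little room for either as the cause.

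Finally, the null has been through another round of cloning and could have acquired an unrelated defect. HCT116 is mismatch repair deficient, so its clones do differ. But a chance change would have to remove most end joining in the very line that lacks XLF, a partner of the XRCC4–ligase IV complex. That is much less likely than the direct explanation, and restoring XLF from a cDNA would formally settle it.

We can therefore conclude that HCT116 cells need XLF for efficient joining of these plasmid ends, and that one allele is enough for nearly normal activity. Loss of both lowers the readout by about 90%, with the remainder reflecting XLF-independent joining plus any uncut reporter. The number describes the share of transfected cells that turn green by 24 hours, so it does not give us an exact joining rate or tell us about junction accuracy or chromosomal repair.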